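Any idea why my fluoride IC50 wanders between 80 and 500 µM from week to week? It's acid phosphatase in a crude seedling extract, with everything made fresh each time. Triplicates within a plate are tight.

I'd suspect pH first. Fluoride inhibition of acid phosphatases strengthens sharply as pH falls, so small differences between fresh buffers can shift a whole plate. Measure the pH of the complete reaction, and use one large batch of 100 mM acetate.

Next is the extract, whose isoenzyme mix and phosphate content vary with seedling age and nutrition. Standardise the harvest, desalt, and use equal activity at a fixed substrate concentration. Trace aluminium also changes fluoride's potency, so keep the stock in plastic, as fluoride leaches it from glass.

To separate these, freeze aliquots of one extract and run it beside each week's fresh one, at your usual pH and 0.3 units either side. If both extracts drift together, blame the reagents. If only the fresh one moves, it's the seedlings or extraction.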